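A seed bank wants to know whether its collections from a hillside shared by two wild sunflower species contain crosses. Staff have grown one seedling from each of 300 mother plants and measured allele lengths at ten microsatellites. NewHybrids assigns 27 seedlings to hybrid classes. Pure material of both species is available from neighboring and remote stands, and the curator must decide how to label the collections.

Microsatellites mutate by gaining or losing repeats, so isolated species can independently arrive at identical lengths. A pure seedling therefore sometimes carries alleles more typical of the other species. Over many loci these coincidences average out, but over ten, a few can make hybrid ancestry the best fit.

Let f be the probability of that mistake. Among N pure seedlings, the expected number of false hybrids is N × f. With NewHybrids and a panel this size, f can be around 0.1, giving about 30 here without a single cross.

Evidence for that value is narrow, so estimate it locally. Simulate parentals, F1s, F2s and backcrosses from the pure material, classify them with unchanged settings, and take f as the proportion of parentals called hybrids. Only a count beyond the uncertainty of 300 × f suggests crossing.

True ancestry also cannot depend on the analysis. Distrust calls that change in subsets or when references are removed, and leave unresolved those that Structure at K = 2 does not support. Label the seedlings putative hybrids pending confirmation, ideally with thousands of SNPs.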